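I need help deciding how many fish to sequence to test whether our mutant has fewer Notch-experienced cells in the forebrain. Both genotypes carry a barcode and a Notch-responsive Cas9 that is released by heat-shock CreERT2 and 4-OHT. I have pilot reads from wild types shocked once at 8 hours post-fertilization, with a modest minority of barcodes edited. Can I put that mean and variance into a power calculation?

Redo the pilot with stronger induction first. One shock probably unlocks Cas9 in few cells, so your numbers partly describe recombination efficiency, and any genotype difference is compressed. Adding two well-separated shocks is unlikely to help much, whereas a long train of pulses can roughly quadruple editing.

Keep your early shock, at 37°C for 35 minutes, and follow it with 10 µM 4-OHT overnight. When embryos are a day old, distribute them one to a PCR tube in 100 µl of that medium. Cycle both genotypes together, lid heater off, through 16 pulses of 25 minutes at 37°C, each followed by 45 minutes at 28.5°C. Supply fresh drug after pulse four. At two days, finish with four hours in dishes of 4-OHT and wash.

Mortality should not rise noticeably, but experience is limited to one system, so watch your mutants through day six and include single-shock controls. Expect more multi-site deletions, and retain short products and tally unmappable reads by genotype.

Then take the new between-fish standard deviation s and your smallest interesting difference d. About 16s²/d² fish per genotype gives 80% power at the 5% level.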